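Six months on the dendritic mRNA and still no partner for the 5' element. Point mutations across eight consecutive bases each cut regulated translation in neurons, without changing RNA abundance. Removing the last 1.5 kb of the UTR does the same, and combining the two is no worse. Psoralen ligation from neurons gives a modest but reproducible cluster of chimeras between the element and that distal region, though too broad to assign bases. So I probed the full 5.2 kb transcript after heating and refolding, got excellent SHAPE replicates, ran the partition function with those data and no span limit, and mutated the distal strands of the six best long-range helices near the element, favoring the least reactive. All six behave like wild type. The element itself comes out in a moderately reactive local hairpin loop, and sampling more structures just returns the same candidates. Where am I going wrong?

You're probably filtering out the partner. SHAPE describes the dominant refolded conformation, which can lack contacts that are transient or need proteins or cotranscriptional folding. The restraints penalize pairing reactive bases, sampling keeps that penalty, and your ranking compounds it.

Fold the full sequence without SHAPE or a span limit, and shortlist its helices separately. That fold can miss contacts too, especially pseudoknots, so also search the chimera cluster and its flanks directly for complementarity to your eight bases, using RNAduplex and allowing wobble pairs. Rank by chimera coverage and conservation, without demoting reactive or locally paired strands. Mutate the best sites in neurons, then test compensatory changes against your existing point mutants. Allele-specific rescue, even partial, is the decisive result.

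If nothing matches, tile the cluster with deletions or blocking oligos, or use in-cell DMS to find distal bases exposed by an element mutation. A required site that never rescues suggests a protein bridge, so try a pulldown next.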